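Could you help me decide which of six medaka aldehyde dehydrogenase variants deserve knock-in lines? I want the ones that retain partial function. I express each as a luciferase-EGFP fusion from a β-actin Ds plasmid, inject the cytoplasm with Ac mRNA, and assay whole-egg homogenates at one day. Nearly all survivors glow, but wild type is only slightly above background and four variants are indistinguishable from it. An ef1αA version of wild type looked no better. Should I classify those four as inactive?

Don't classify them yet. With wild type so near background, a partly functional variant would look dead. You need more enzyme, and your best prospect is to inject the ef1αA version into the yolk.

The two promoters perform alike in cytoplasm, but ef1αA yields about 3.5 times more in yolk. Moving your β-actin constructs there would slightly reduce their output, and capped mRNA would offer little. Poor transfer from yolk to embryo is no obstacle when you homogenize both.

1. Check wild type first, with each promoter at each site. The gain has limited support and may differ for your enzyme. Judge by lysate activity, since most eggs glow even when yield is low.
2. If the gain holds, move all six fusions into the ef1αA Ds plasmid.
3. Prepare each at 10 ng/µL with 100 ng/µL Ac transposase mRNA. Doubling the DNA costs eggs without adding expression.
4. Seat one-cell eggs in wells in any orientation and put 2–4 nL inside the yolk. Allow a quarter more eggs, because about a third will die.
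5. Keep them at 28°C and collect fluorescent eggs at one day, before activity declines. The signal should lie mainly in the yolk.
6. Homogenize them whole, starting at 40 eggs per 50 µL of buffer, and clear the lysate. Treat uninjected eggs identically.
7. Measure dehydrogenase and luciferase in each supernatant at matched total protein. Calculate (dehydrogenase activity − uninjected background) ÷ luciferase activity, then divide by the corresponding wild-type value. This keeps weak expression from being mistaken for weak catalysis.

Choose variants that fall reproducibly between background and wild type, and report any still at background as below detection. When you make the knock-in lines, return to cytoplasmic injection, because those reagents must reach the future germ cells.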